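You might read a doubled ratio of phosphorylated to total AKT, a signalling enzyme, as doubled phosphorylation. But prolonged exposure to some inhibitors depletes the total, nobody knows why, and halving it would double the ratio unaided.

Urine chemists meet a similar trap. They divide by osmolality, a measure of how concentrated urine is, so anything that fails to dilute seems to increase after drinking. Each field has trusted its denominator to behave.

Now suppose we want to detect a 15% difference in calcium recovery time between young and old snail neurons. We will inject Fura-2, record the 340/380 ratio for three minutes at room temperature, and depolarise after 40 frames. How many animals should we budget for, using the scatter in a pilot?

Before counting, notice that every value comes from one changing signal divided by another. Any mismatch between them survives averaging. Our 380 nm signal is the total AKT, or the osmolality. If it fades faster than its partner, recovery looks slow, and if more slowly, fast. Variable drift would inflate your animal budget, while age-dependent drift could counterfeit the effect.

Fura-2 ratios don't necessarily cancel fading, so check these neurons first. Fit an exponential, rising or falling, to those 40 resting frames alone. Keep the tail out, since calcium may still be raised. Project the curve forward, scale it to start at one, and divide the trace by it. Then calculate your sample size from the between-animal scatter in corrected recovery times.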